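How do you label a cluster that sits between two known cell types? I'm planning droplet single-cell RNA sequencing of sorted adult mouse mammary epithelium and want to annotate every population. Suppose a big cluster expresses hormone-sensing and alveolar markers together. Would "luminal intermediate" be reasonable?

Suspect doublets first. In this tissue, some such clusters look like two cells sharing one barcode, even in sorted material and at sizes loading cannot explain.

Within each sample, ask four things. Are counts high? Are unique markers, including cycling genes, missing? Do DoubletFinder calls concentrate there? Does the cluster's mean match the average of its parents' mean normalized profiles? A correlation of at least 0.99 is a usable guide, but check each parent separately, because related cells correlate strongly anyway.

Drop the cluster, reporting putative doublets, only on four yeses.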